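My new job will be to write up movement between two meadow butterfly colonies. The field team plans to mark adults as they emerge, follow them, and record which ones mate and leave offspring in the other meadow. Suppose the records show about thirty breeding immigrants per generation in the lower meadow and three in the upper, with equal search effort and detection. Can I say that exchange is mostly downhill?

So many migrants make me pause, because G-PhoCS runs on Heliconius and simulated sequences contradict one another on amount and direction beyond roughly one effective migrant per generation. But that trouble arises when migration is inferred through a coalescent model. My counts would come from watching butterflies of known origin move and breed, so I have no chains or seeds to compare.

I will give the counts with their sampling uncertainty, describe them as observed breeding immigrants, and report that exchange is mostly downhill, by about ten to one.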